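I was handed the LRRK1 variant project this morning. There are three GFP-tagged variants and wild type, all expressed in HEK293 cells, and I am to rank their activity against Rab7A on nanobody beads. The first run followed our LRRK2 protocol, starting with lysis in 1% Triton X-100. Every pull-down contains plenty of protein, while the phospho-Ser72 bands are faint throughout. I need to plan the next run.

I could load more beads, but recovery is already fine. Triton yields abundant LRRK1 with little activity, so I will change the lysis detergent to 0.3% CHAPS and wash without Triton. That should bring activity nearer to recombinant enzyme, as the costlier 1% digitonin would.

Support for this effect is thin, so I will first test wild type in both Triton and CHAPS beside recombinant LRRK1, comparing (phospho-Rab7A / total Rab7A) / LRRK1 signal. My direct lysate blots can stay in Triton, since CHAPS would roughly halve the extracted Rab7A.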